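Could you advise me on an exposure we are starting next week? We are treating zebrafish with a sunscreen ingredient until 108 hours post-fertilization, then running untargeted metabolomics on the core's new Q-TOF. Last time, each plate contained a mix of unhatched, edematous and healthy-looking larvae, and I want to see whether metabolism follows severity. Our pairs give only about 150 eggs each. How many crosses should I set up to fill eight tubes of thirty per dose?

One good clutch may suffice, because I would use a single larva per tube. A sensitive Q-TOF can detect as many reliable features in one as in ten, and thirty together would erase your severity differences.

Begin by comparing filtered feature counts from one, two and ten larvae, as labs have had mixed outcomes. Unless singles clearly lose something you need, grade and freeze 8–12 separately per condition, across all severities. Freeze-dry and mill each in 500 µL of 80% isopropanol. Combine only spare controls, as your technical reference.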